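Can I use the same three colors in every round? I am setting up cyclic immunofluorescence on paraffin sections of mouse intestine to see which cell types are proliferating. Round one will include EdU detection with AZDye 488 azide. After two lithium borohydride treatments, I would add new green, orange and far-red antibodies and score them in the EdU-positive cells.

Leave green out after the click. In this preparation, EdU labeled with AZDye 488 stays bright through both borohydride treatments, so the very nuclei you want to score can look positive for your next green marker without expressing it.

If one antibody is only available in green, move it ahead of EdU. Image that antibody, bleach for 15 minutes in 1 mg/mL lithium borohydride, verify that its signal is gone, and then do the click, which still works after bleaching. From there on, use only your orange and far-red antibodies.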